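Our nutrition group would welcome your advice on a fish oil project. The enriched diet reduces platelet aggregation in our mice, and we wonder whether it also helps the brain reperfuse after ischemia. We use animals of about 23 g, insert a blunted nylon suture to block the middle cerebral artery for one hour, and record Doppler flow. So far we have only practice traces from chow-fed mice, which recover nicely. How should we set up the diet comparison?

Most people would keep the surgery as it is and add enough mice to detect a small difference. However, extra animals cannot create room for improvement. A bare suture blocks flow mechanically, and controls may regain all but a fifth or so once it is removed. An antithrombotic diet has little left to correct.

I would make the suture thrombogenic before comparing diets.

1. Heat-blunt, mark and disinfect 20 mm lengths of 6-0 nylon.
2. Dip their ends repeatedly in a 1 mg/ml suspension of fibrillar aggregometry collagen, which activates platelets, and let them air-dry.
3. Adjust the dipping until batch weighing shows about 5 µg gained per suture, then keep it constant.
4. In mice on the control diet, compare these with bare sutures of the same diameter, avoiding heparin. Confirm flow below 20%, withdraw at 60 minutes, and watch for another 60.

You are looking for recovery that stalls at very roughly a third of baseline. The approach has little validation, and its sensitivity to diet is unknown, so confirm a sustained deficit before starting the feeding study.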